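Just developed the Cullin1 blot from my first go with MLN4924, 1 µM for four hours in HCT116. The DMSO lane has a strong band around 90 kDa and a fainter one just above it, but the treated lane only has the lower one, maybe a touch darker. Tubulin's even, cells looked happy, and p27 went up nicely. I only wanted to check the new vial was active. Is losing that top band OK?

Yes, losing that band is exactly what you want, and your vial is active. The upper band is Cullin1 carrying NEDD8, which adds about 8 kDa. MLN4924 blocks the NEDD8-activating enzyme while the COP9 signalosome keeps removing the existing modification, so Cullin1 collects in the lower band, which is why it looks a touch darker. The rise in p27 confirms that SCF substrates are being stabilised.

You can use the same conditions for your experiments. Four to six hours suits most short-lived substrates, whereas by about 24 hours HCT116 cells show DNA re-replication and begin to die, which muddies interpretation. For a cycloheximide chase, pretreat for an hour or so and keep the drug in throughout, because neddylation recovers after washout.

Store the DMSO stock in single-use aliquots at -80 °C, and keep this blot with the lot number as your reference for the next vial.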